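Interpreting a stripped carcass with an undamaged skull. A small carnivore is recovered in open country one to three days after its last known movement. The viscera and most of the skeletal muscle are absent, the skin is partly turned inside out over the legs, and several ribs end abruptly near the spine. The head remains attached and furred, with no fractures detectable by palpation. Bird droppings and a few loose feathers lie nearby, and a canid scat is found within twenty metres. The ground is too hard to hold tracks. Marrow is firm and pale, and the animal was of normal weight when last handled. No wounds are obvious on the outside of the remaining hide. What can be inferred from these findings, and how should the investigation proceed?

Birds very probably fed on this carcass, but the cause of death is undetermined. Everted skin, stripped muscle and snipped ribs suggest a raptor, although corvids leave similar remains. A raptor kill is the leading possibility, followed by a canid kill or other death with later scavenging.

The intact skull excludes little, because talons and bites to the neck or chest can kill without breaking it, and fur hides punctures. The droppings, nearby feathers and scat only show visits. Firm marrow and normal weight make starvation unlikely, but leave acute disease and poisoning open.

Proceed in this order, with gloves and a mask:

- Photograph the scene, collect the feathers and scat, and search for plucked fur and blood.
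- Before moving the head, note whether the jaws are closed, then inspect the mouth and throat. An animal that bites an eagle may retain feathers after its wounds are eaten. Photograph any in place and store them dry and separately for identification, since prey and scavengers also leave feathers.
- Swab any punctures, matted fur and the collar, if present, for predator DNA.
- Radiograph for shot and fine fractures.
- Skin the head and neck and inspect the whole hide from inside, especially the nape and shoulders.
- Freeze the remains, saving brain for rabies, distemper and avian influenza testing.

Haemorrhage around deep, widely spaced punctures without matching tooth rows supports a raptor kill. Bruised, paired punctures with crushing indicate a mammal, and their spacing and DNA help identify it. Eagle feathers inside the mouth, with no sign of another killer, justify a tentative "probable eagle kill", although an empty mouth excludes nothing. Otherwise, if no wounds bled, record "undetermined, fed on by birds", since the fatal injury may have been eaten.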